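A worm biologist would naturally assume that identical heat shocks produce identical responses. Yet nematodes raised at 24°C seldom form the large stress granules that appear in the gonad core of those raised at 20°C. The mechanism is unknown, but the difference is established before testing begins, as can happen with any living material.

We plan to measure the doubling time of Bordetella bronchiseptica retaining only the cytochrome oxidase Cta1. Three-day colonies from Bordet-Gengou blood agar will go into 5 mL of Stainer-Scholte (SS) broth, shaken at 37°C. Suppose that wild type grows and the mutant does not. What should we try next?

These cells enter the test straight from different surroundings, and a state acquired in one environment can persist in the next. The blood agar corresponds to the rearing incubator, and the broth to the heat shock. A clear tube could therefore get an adequate oxidase judged inadequate.

For this strain, the previous medium does matter, although the evidence is qualitative and the cause unknown. It fails in broth directly from blood agar, but grows much like wild type after passage on SS agar. Whereas the remedy for the worms is to rear them at 20°C, one intervening plate suffices here. Restreak both strains on SS agar containing the broth's supplement, provisionally allow two to three days at 37°C, and start each broth from a single colony.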